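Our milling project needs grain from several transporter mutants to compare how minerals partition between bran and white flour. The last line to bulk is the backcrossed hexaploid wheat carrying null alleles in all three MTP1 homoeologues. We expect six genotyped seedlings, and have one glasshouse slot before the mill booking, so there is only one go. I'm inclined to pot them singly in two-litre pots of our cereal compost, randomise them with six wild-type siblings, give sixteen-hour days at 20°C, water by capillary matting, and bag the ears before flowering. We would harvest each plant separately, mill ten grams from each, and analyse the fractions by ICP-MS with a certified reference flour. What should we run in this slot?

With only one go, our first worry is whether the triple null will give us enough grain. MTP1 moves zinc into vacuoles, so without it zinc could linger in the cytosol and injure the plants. A harvest depends on the flowers, so we should ask whether they could be harmed at a supply that the leaves tolerate. Nobody could predict the answer from the transporter's function; it had to be discovered in wheat itself. The stem nodes normally hold back surplus zinc, but in triple nulls it passes into the floral organs, and plain compost is usually enough to sterilise both sexes. Our proposed run therefore risks leaving nothing to mill.

Instead, we'll rinse every seedling's roots free of compost and pot nulls and siblings alike in sand and perlite, one to one by volume. Their feed, given three times a week to maturity, will be complete except that zinc sulphate is held at 0.005 µM. This can restore fertility, though it hasn't been widely tried. An iodine stain before the anthers shed will show whether the pollen has filled with starch. Randomisation, bagging and separate milling stay, and our conclusions will apply to zinc-restricted grain from these two genotypes.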